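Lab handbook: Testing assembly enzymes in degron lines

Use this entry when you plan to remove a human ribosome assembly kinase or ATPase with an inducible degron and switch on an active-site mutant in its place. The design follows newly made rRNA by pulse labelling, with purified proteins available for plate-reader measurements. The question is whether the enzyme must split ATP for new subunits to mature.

Most people would first confirm a flat ATPase trace on the plate reader, then take rescue as proof that catalysis is unnecessary. However, steady-state and free-phosphate assays can miss one cleavage with retained products, and removing the endogenous enzyme does not close that gap. Kinase-dead RIOK1 D324A most plausibly does split ATP, as its density on matured 40S subunits fits ADP and a phospho-aspartate. Other mutants need checking individually.

1. **Look up how the mutant was classed as dead.** An assay that needs repeated cycling cannot exclude one turnover, and one per particle may be enough.

2. **Run a single-turnover time course with alpha-labelled ATP.** Include wild type, the mutant and a binding-deficient control to set the background. Test with and without particles, in case activity depends on them.

3. **Denature samples before counting ADP.** This is the critical step, because it frees bound product. Measure free phosphate alongside for comparison. ADP above the control means that the mutant splits ATP.

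4. **If it does, prepare stalled wild-type and mutant particles.** For pre-40S particles, electroporate 500 nM RPS26 siRNA 48 hours before harvest to enrich uncleaved rRNA.

5. **Try buffer, ATP and non-hydrolysable AMP-PNP.** Incubate bead-bound particles in 70 µL with 1 mM nucleotide for 1 hour at 37°C, to help distinguish binding from hydrolysis. Include ATP with 2 µg RPS26, since together they improve cleavage over either alone.

6. **Quantify mature/(mature + precursor) rRNA.** Oligonucleotide-directed RNase H digestion and a 12% polyacrylamide gel with 7 M urea resolve the two forms. Stimulation by AMP-PNP weighs against a hydrolysis requirement. Measure factor release separately, because this gel reports only cleavage.

7. **Choose the conclusion.** If only wild type makes ADP above the control, and the mutant rescues at native levels with the endogenous enzyme gone, call catalysis dispensable. For any other rescue, report that the mutant supports the step, and reserve judgement on hydrolysis until you have tested it.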